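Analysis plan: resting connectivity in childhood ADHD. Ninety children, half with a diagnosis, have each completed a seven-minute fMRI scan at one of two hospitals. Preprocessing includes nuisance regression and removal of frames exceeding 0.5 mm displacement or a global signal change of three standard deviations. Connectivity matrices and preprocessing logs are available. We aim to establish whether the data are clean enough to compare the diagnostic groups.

Acceptance will depend on data loss as well as motion. A restless child may have ordinary mean displacement once the worst frames are gone, while connectivity estimated from the remainder is still distorted.

Separately for each hospital, we will correlate every connection with retained-frame mean displacement, scrubbed-frame count and proportion retained. The last two are equivalent here because scan lengths match. Each distribution of correlations must share over 95% of its area with a null obtained by permuting that measure across children.

Any failure will prompt a review of denoising and individual scans. We will exclude corrupted or irreparably misnormalised images and children more than three interquartile ranges below the lower quartile for retention or above the upper quartile for motion, then retest everything. If necessary, we will remove the lowest-retention children one by one until all checks pass, changing the denoising instead if many would go.

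These decisions will precede group comparisons, and overlaps will be reported before and after exclusions. The threshold is conventional and does not clear every connection.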